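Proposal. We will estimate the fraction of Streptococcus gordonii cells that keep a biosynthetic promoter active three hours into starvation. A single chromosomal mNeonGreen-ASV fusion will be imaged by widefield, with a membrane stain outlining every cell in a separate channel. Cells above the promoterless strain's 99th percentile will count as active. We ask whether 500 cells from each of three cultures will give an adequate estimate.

Review. Overlooking dim cells during segmentation would be the standard objection, but the independent outlines deal with that.

The sample size, however, presumes that a tag adopted from another organism leaves active cells detectable. A destabilized reporter can be much fainter in a new host than its turnover predicts. If so here, active cells will fall below the threshold, and counting more of them will merely add precision to a false finding of uniform shutdown.

The grounds for concern come from S. pyogenes. There, for unexplained reasons, ASV leaves single-copy mNeonGreen scarcely visible, whereas LDD, commonly assumed not to degrade, preserves visibility and loses about half its signal within three hours of a translation block. S. gordonii may differ. Before fixing numbers, compare both tags with untagged and promoterless controls at the same locus, and adopt the mildest one that is clearly visible in growth and decays enough by three hours. If that is LDD, replace the threshold, since silent cells will still glow. Block translation in part of each culture at arrest, and base the analysis and cell numbers on treated versus untreated intensity distributions.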